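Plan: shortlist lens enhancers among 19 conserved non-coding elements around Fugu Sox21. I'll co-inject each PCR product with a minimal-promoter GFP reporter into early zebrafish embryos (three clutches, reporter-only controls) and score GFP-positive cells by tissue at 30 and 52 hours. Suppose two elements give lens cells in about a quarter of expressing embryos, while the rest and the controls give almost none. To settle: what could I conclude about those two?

Could mosaic expression from injected fragments fake lens specificity? Uneven inheritance of the DNA gives patchy and occasionally ectopic expression, but to mislead me it would have to favour the lens repeatedly with just these two sequences. The other 17 elements and the controls share the promoter and delivery method, and give almost no lens cells. Mosaicism mainly makes me miss activity in a tissue this small, so a quarter of expressing embryos is a convincing signal. Stable lines can refine the patterns later, but are unnecessary for a shortlist. Both elements drive lens expression in this zebrafish assay, and I can shortlist them as candidate Sox21 lens enhancers.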